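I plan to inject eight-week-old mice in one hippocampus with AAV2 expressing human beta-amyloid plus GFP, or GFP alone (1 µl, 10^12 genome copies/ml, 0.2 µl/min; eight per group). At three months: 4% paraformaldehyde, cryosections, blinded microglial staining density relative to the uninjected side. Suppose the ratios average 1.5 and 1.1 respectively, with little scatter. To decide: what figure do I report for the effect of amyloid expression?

Normalizing to the opposite side works best for a local lesion with an essentially unaffected counterpart. The hippocampi are connected by commissural fibres, so some amyloid or inflammation could reach the reference side. AAV2 transduction from a 1 µl injection is mostly local, however, and any contralateral response should be small. Even a 5% rise there would only mean that a true effect of about 1.43-fold was measured as 1.36-fold. Comparing raw uninjected-side densities between groups would reveal a substantial shift.

The needle, capsid and GFP could also cause lasting inflammation. Both groups receive these at the same vector dose, and the control ratio of 1.1 puts their combined effect at about 10%. To explain 1.5, that background response would have to be five times larger in the amyloid group, which is unlikely with matched preparations and broadly similar GFP expression.

The figure to report is 1.5 divided by 1.1, or about 1.36: roughly 36% greater normalized microglial staining density with amyloid expression than with GFP alone at three months. It should be accompanied by both group ratios and a confidence interval calculated across mice. The equivalent absolute difference is 0.4 ratio units.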